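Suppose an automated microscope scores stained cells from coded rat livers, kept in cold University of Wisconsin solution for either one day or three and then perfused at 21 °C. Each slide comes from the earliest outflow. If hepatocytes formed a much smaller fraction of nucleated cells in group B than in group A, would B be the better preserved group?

Early outflow has a hepatocyte fraction roughly eightfold lower after three days of storage than after one, so B could well be worse. Any counter reports H/(H + N), where H is intact hepatocytes collected and N is other nucleated cells. Both describe only the fluid sampled, so changing instruments cannot repair the ranking. Prolonged recirculation supplies a sample that does order the groups correctly. Therefore, divert the first 100 ml, recirculate 400 ml for 3 hours and score that perfusate. Since N also moves the fraction, report absolute H too.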